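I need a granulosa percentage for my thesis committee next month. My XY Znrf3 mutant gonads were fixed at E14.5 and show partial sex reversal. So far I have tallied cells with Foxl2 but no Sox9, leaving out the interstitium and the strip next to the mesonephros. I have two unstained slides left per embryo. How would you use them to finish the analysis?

Use them to co-stain Pax8 with Foxl2, Sox9 and Nr5a1. Your tally probably includes feminised supporting-like cells, which expand in this mutant and seem to spread beyond the strip you removed. Those with the most Foxl2 have the faintest Pax8, so accept any signal above negative-control background. Present Foxl2-positive, Sox9-negative cells as a percentage of gonadal somatic cells, both with and without the Pax8-positive ones. Tell your committee that both figures are provisional: the stain is unvalidated, no known marker cleanly separates these types, and real proportions require single-cell RNA sequencing.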